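**Choosing doses for sequencing**

An indirect readout can fall because the treatment disturbs its production. After a pulse of the lysosome inhibitor bafilomycin, chemotherapy-treated cells can lose the standard stain for senescence while remaining enlarged and apparently arrested. The lysosomal enzyme that develops the stain is probably disabled.

In fly wings, overactive growth signalling lowers DIAP1, a protein used to track the gene regulator Yorkie. Yorkie's transcriptional activity is not detectably reduced, so something further downstream, possibly a cell-death response, seems responsible. Each marker drops without its supposed cause.

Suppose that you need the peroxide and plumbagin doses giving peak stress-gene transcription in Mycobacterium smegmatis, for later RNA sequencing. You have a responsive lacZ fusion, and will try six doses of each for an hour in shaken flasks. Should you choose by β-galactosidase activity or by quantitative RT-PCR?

Colour lies several vulnerable steps beyond transcription, and losses along the way resemble a weaker response. Like the stain's enzyme or DIAP1, LacZ may fade while the underlying process continues. The apparent peak could then fall at too low a dose.

Oxidants can reduce LacZ activity, probably through damage, understating induction unequally between agents. Survival, solvent and promoterless controls miss this.

1. Choose doses by mRNA, using three independent cultures and a stable reference.
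2. Before substituting enzyme assays, expose untreated LacZ extract to every dose for an hour.
3. Also treat an unregulated fusion, comparing activity with lacZ mRNA.
4. Accept enzyme readings only where neither test shows a loss.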